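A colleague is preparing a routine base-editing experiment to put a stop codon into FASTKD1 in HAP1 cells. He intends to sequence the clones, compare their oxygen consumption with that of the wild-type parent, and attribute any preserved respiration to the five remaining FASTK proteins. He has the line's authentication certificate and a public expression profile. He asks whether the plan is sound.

Most people would look up the family in that public profile, but it describes someone else's cells. Laboratories get different results with HAP1: some stocks express FASTKD2 and others lack it. His clones could therefore be missing two members, which sequencing the edit wouldn't reveal.

He should first assay all six in his own parent by RT-PCR and immunoblot, with expressing cells as positive controls, and blot again after editing, when relatives can rise or fall. If one is absent, he should try restoring it, or report the gap and consider only expressed members as possible compensators.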